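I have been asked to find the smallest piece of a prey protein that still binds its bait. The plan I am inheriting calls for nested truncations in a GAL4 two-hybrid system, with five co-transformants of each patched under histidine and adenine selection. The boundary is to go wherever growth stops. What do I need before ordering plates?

My boundary will rest on a negative, so I need to know what five blanks are worth. BEAF-32B and Pbro bind in pull-downs, yet only 5–10% of their colonies respond, rising to about 20% with the best fragment. Even at 20%, I would get five blanks a third of the time. Weak binding, a need for an unusual conformation, or colony differences in plasmid copies or protein level might explain that behaviour, with no clear favourite among them.

I should therefore see whether my parent pair does it too. I will patch about 100 colonies, unpooled, plus 100 of each empty-vector control, and compare them by Fisher's exact test. A small, nonsignificant excess means picking more.

If a minority stands above background, my first attempt will be to count responders among 50–100 colonies per truncation. Those percentages will not be affinities. Rare positives get a second transformation and a pull-down, and zero in 100 gets "not detected", with a 95% ceiling near 3%. I am ordering plates for the 300-colony check first.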